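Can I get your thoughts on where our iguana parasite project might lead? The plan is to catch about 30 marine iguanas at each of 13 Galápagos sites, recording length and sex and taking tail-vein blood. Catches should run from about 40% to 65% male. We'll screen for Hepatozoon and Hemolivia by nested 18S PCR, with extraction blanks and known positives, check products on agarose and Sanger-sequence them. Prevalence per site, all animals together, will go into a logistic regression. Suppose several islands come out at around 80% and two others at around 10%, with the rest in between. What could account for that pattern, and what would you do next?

The first thing I notice is that you're pooling the sexes while the catch runs from 40% to 65% male, and male lizards sometimes carry more blood parasites. Could that produce your pattern? Even if every male were infected and no female were, that range would shift prevalence by only 25 percentage points. A more plausible sex difference of 20 points would shift it by five. Your gap is 70, so I'd read it as a real difference among islands. With 30 animals per site, the extremes are well separated, though I wouldn't rank the middle sites.

My leading explanation would be transmission. Ticks are the likely vectors, and their abundance could vary with humidity, shelter and how densely the iguanas pile together. The two low islands might have few ticks, or a species that transmits poorly. These infections tend to persist, so older populations could also accumulate more. Beyond that, isolated islands may differ in host resistance, in parasite lineage or in how recently the parasite arrived.

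Next, I'd count and identify ticks on iguanas at high and low sites, screen them by PCR, and look for developing parasite stages, since a positive tick may just contain infected blood. I'd also map your Sanger haplotypes by island and model individual infection against length, sex and site. Scarce ticks on the low islands would point to limited exposure, whereas plentiful ticks would turn my attention to vector competence, parasite history or host resistance.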